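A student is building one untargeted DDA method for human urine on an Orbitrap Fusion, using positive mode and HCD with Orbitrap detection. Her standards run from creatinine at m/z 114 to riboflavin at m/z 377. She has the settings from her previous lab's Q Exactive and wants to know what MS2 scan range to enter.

What would most people try first? They would copy the Q Exactive's first mass of 50 to keep small fragments.

Why does that fall short? The Fusion poorly detects fragments above roughly five times the first mass, degrading spectra for precursors beyond about m/z 250.

What should she enter? She should start near 85, reaching about 425, and collect smaller fragments in a separate scan from 50. Because other labs report mixed results, she should run riboflavin at both starts, changing nothing else, and compare absolute intensities of its heaviest ions.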